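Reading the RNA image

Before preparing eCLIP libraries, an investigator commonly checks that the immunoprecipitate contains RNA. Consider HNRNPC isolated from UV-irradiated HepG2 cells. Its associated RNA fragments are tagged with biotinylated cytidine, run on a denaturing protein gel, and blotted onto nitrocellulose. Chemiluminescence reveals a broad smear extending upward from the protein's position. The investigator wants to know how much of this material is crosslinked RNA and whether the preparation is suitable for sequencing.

One lane cannot answer this, because nitrocellulose also retains non-crosslinked RNA. Process equal amounts of unirradiated cells alongside, image both lanes together without saturation, and subtract local background from each excision region. Unirradiated signal divided by irradiated signal estimates the UV-independent share. Limited evidence suggests nearly a tenth, occasionally a fifth or more.

Measure this for every membrane product, since one carrying less contaminating RNA may trap more sample RNA. Such background seldom alters eCLIP profiles much. Before rejecting a preparation, check whether input-normalized enrichments agree across membranes as closely as across replicates.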